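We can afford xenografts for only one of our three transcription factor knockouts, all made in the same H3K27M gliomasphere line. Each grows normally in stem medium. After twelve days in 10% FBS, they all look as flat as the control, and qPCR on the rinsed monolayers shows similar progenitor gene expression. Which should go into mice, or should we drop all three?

Matching results like these arise because serum initially flattens every genotype, and attached controls can silence the very factor you deleted. You cannot rank the candidates yet. Keep fresh flasks in serum through the die-off, retaining floating cells at feeds, and count re-emerged spheres at four to five weeks. Run later qPCR on spheres and monolayers separately. Favor a knockout that stays sphere-free while controls recover, although the link to tumor growth rests on limited evidence. If controls never recover, choose on other grounds.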